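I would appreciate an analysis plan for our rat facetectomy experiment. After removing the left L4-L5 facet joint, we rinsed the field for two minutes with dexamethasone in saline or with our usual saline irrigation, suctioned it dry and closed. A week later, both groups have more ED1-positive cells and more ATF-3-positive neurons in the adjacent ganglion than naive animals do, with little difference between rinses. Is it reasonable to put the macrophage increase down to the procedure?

Macrophage counts in a ganglion can reflect both an operation and any absorbable material left nearby. When a drug is delivered on collagen sponge, even the buffer-soaked control can recruit cells beyond those due to surgery, and ATF-3 may look the same either way. Such experiments need a separate operated group without the sponge.

In your rats, the treatment was a rinse that you suctioned away, so no carrier stayed behind. The saline animals had only your usual operation, and you can attribute their increase to the procedure.

Have someone blind to treatment count ED1-positive cells per square millimetre and score the percentage of neurons with ATF-3-positive nuclei. Treat each rat as one observation. For each marker, fit a model across the three groups with two planned comparisons. Saline minus naive measures the response to facetectomy, and dexamethasone minus saline measures what the steroid changed. Report each with its confidence interval.

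If those estimates bear out your impression, conclude that facetectomy produced neuronal injury and macrophage accumulation, and that a brief steroid rinse did not detectably alter either at one week.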